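Under a two-millimetre ceiling, fruit flies walk less straight and meet fewer companions than under a three-millimetre one, although they walk freely in both. The females' movement changes more, probably because of their greater size.

Now picture a computer model of a shaken flask. Leave a slight corner between base and wall, and the wave runs much too low, probably because the corner upsets the flow. In both cases, a seemingly negligible detail of the container shapes the motion inside.

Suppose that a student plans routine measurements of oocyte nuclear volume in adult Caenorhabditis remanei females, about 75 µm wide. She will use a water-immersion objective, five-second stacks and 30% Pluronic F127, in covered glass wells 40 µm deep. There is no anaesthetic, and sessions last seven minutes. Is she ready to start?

She has also accepted a container's dimension on trust. Well depth is her ceiling, and worm width determines how tight it feels. Unlike the fly researcher, she wants to hinder movement, since sliding will stretch or shorten her reconstructed nuclei.

Adult C. elegans in that gel move some 120 µm in five seconds uncompressed, and 24 µm at her depth. Reaching 1–2 µm takes a 30 µm gap, half their diameter or slightly less, which they tolerate well briefly. Labs' results are mixed, and her species may differ. She should first try a plain slide with 30 µm beads in cold gel, track several mid-bodies at five-second intervals, and check recovery against unmounted females.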